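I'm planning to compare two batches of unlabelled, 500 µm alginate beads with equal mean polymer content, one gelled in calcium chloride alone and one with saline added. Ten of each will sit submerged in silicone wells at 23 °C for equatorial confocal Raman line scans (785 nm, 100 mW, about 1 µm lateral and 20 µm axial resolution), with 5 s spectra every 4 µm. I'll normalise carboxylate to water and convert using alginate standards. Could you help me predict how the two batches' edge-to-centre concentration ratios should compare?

An alginate droplet gels from the outside in. Calcium binds at a sharp advancing front, and free chains diffuse outward towards that front and become trapped, enriching the rim and depleting the centre. Added sodium chloride screens the chains' charges, weakening the counterion-driven diffusion that carries them outward, and competes with calcium, so the polymer gels closer to where it started.

Your calcium-only beads should therefore have the higher edge-to-centre ratio, plausibly severalfold, with a U-shaped profile. The saline batch should be flatter and nearer one. Exact values depend on the calcium concentration and the alginate's molecular weight and composition. Equal mean content means that the batch with the richer rim should also have the poorer core.

Could the 785 nm wavelength shape that result? Not appreciably, because wet alginate absorbs and fluoresces little there, the bath carries away heat, and water normalisation largely corrects signal losses. Your resolution is fine compared with a 250 µm radius, and both batches share the same optics, so slight edge blurring will leave the ranking intact.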